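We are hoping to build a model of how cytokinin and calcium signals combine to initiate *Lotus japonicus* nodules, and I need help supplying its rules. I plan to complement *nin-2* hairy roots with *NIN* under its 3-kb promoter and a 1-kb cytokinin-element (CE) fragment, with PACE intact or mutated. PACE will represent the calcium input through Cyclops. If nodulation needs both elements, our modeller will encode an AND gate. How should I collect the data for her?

Settle the CE length first, because it could determine which rule she writes. A 1-kb fragment rescues *nin-2*, and mutating PACE then appears to remove the nodules, a loss so far illustrated but not quantified. That would look just like an AND gate. With a 5-kb fragment, however, nodules form despite the mutation, so the gate would describe your trimmed plasmid.

1. Build the intact and PACE-mutated constructs with the 5-kb CE region. It consists of the 472-bp core, 2,399 bp upstream and 2,231 bp downstream. With PACE intact, it may also roughly double the share of root systems bearing infected nodules, although that estimate does not come from a side-by-side comparison.

2. If you want to measure the length effect, transform the 1-kb pair in the same batch. Do not pool the two lengths when fitting the model.

3. Inoculate with fluorescent *Mesorhizobium loti*, and at 21 days record total nodules and infected nodules as separate numbers. Check in sections that fluorescent nodules have bacteria inside and that the rest have none.

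4. Score root hair infection threads as another output. Mutating PACE eliminates all or nearly all of them with either fragment. Deleting PACE at the native locus only reduces them, so even this dependence should not become an absolute rule for the plant.

5. Verify infection effects in *nin-15*, using the promoter without a CE fusion. Expect the intact 3-kb promoter to restore infection in nearly every root system. Run a minimal-promoter control as well, since this leaky allele yields infected nodules on around a sixth of those root systems.

These constructs test PACE, so nodules forming without it would not show that calcium signalling as a whole is dispensable. Give your modeller the 5-kb data, with formation and infection as separate outputs, and leave out any rule that makes PACE obligatory for forming a nodule.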